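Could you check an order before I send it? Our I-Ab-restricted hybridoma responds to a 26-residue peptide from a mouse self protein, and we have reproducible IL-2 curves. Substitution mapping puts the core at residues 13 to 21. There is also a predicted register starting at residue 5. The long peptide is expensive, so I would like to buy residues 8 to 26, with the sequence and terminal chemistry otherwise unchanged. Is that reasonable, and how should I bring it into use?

Yes, order it as drawn. Shortening a class II peptide becomes a concern when the cut removes native residues within about four positions upstream of the core, since those can contribute severalfold to potency. Your core begins at 13, so those positions are 9 through 12. Starting at 8 keeps all of them, with one to spare.

The cut also removes the first anchor of the predicted register at residue 5. You have no reason to trim further or alter the core.

When the peptide arrives, do the ordinary check for a new reagent. Confirm its identity and peptide content, then prepare matched molar dilutions of the old and new stocks. Run them together with the same presenting cells and a no-peptide control. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose) for each.

If EC50 and maximum agree within your usual assay variation on repeat runs, switch to the 19-mer and choose your working concentration from its curve. There is no need to redesign the flank.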